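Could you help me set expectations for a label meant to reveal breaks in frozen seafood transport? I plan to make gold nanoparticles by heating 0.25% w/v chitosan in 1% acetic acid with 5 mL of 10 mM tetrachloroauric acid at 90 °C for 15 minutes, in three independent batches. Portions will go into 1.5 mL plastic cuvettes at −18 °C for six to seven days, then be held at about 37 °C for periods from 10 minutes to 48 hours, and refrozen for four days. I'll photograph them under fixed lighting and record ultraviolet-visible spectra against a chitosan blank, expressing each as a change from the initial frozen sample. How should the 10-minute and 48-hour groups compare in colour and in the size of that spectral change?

Chitosan both reduces the gold salt and coats the resulting particles, whose colour depends on their number, size and spacing. Warming lets residual reduction, growth and clustering proceed, and refreezing does not reverse them. Freezing can cause some aggregation too, but both groups undergo two freezes and nearly equal storage, so that cannot reasonably explain a large difference between them.

Expect the 10-minute portions, which will barely have thawed, to stay close to the initial frozen sample's pink or red, with a small spectral change. The 48-hour portions should look darker, probably more purple, with a clearly larger change in the plasmon band around 520–550 nm, likely including broadening towards longer wavelengths.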